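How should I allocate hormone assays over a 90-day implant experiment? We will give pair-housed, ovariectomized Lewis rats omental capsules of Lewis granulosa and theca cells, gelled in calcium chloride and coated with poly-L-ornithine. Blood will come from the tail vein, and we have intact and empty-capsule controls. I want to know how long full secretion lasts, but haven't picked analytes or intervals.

Best answer: Your implant has several outputs and sits in a matrix that may change as it ages. Those outputs needn't weaken together, so whichever you track may say little about the rest. Choose progesterone or FSH alone and you could overestimate the working life.

Estradiol from such capsules can tail off from day 40-60 while progesterone persists and gonadotropins stay down, even with healthy cells. This varies between labs for unexplained reasons, so test for it.

Put your budget into weekly estradiol through day 90, with the other hormones alongside, and don't thin out days 60-90. Calculate R = (T90 − C90)/(T30 − C30), where T and C are the treated and empty-capsule means on those days. Stable secretion gives R near one. If only estradiol has dropped, suspect the gel ahead of luteinization, and check explants for possible calcification with von Kossa.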